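Glance at two groups of rats making similar numbers of premature trips to a reward port, and you might call them equally impulsive. But rats more often start to leave their waiting position and then cancel the move. Count only finished trips, and you can miss a real difference.

Now take a T cell receptor that triggers almost no cytokine against normal cells. It looks safe, yet a marker of granule release can show clear recognition, probably because granule release takes less stimulation. In both fields, we have asked for a full-blown response and treated anything less as nothing.

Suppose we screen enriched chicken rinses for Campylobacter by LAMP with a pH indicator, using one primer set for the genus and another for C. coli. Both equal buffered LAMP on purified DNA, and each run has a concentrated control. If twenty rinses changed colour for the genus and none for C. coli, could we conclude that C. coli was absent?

Notice that we again recognise only responses that go all the way, so partial ones would vanish. Copying DNA is the rat starting to move, or the receptor engaging. Acidifying the tube enough to switch the dye is the finished trip, or the cytokine. We could be writing off a species that is there.

So we could say only "not detected by colour, unconfirmed". In shrimp extracts, a single primer set can amplify with no colour change while its companions work, even though purified DNA reveals no weakness. Whether chicken does this needs checking, and neither the genus result nor the strong control settles it. Retest those twenty extracts by qPCR. Then spike target-free rinses with 1 to 10,000 CFU, in replicate, enrich, and compare colour, gel and qPCR for each set. Keep confirming negatives for any set whose colour limit is worse.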